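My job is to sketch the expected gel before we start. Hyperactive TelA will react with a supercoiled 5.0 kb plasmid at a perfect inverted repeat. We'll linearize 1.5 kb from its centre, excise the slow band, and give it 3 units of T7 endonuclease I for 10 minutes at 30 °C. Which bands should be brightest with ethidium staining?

I'm about to apply a rule from asymmetric structures to one whose branches all look alike near the centre. An enzyme needn't treat the two the same way, and any additional cuts would make my predicted sizes too large. Assuming two cuts, I'd draw 5.0, 7.0 and 3.0 kb, and might discard a good preparation for lacking them.

What is known for these junctions is that single arms dominate even in this gentle digest, as if every strand were severed. Symmetry is only a candidate explanation, and an asymmetric centre wouldn't guarantee paired arms.

So I'll draw 3.5 kb brightest, 1.5 kb equimolar but fainter, and the other three as secondary. I'll also include junction without nuclease and unreacted linear plasmid with it. Both lanes must lack arms before I attribute mine to junction cleavage.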